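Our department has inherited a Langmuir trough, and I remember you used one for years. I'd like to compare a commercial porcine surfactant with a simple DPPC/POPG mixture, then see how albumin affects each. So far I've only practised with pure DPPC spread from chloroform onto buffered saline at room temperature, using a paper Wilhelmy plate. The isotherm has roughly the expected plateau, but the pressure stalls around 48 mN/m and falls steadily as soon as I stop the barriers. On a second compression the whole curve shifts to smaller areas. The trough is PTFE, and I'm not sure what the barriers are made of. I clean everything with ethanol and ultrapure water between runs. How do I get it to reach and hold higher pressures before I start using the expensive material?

This sounds most like film leaking past the barriers or over the rim. DPPC at room temperature should reach about 70 mN/m, and the shift on recompression means you are losing material from the measured surface.

Check the barriers with a drop of water. It beads strongly on PTFE and wets Delrin more readily, and Delrin generally seals better. Make sure they sit flat on an unscratched rim, level the trough, and lower the meniscus to barely above the edge, since overflow becomes easy as surface tension falls. In a practice run, dust a little talc near the barriers and watch for it escaping as the pressure stalls. Alternatively, put the plate behind a barrier, where any pressure rise reveals a leak.

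If nothing escapes, suspect contamination, since fluid lipid impurities are squeezed out at around this pressure. Clean the PTFE with chloroform, keeping to ethanol and water for the unidentified barriers. Compressing bare buffer should raise the pressure by less than about 0.3 mN/m. Use a fresh, fully soaked paper plate, spread fresh DPPC at 1 mg/mL and wait ten minutes.

Slow compression also contributes, because DPPC is metastable above roughly 45 mN/m. Try two or three times your present speed, and spread enough to reach about 35 square ångströms per molecule before the barriers run out of travel. I'd move on once you can exceed 65 mN/m and cycles to 50 nearly overlap. If leaks persist, you need a ribbon barrier, or a captive bubble or constrained drop instrument.

Expect both DPPC/POPG (7:3 is a sensible start) and porcine surfactant to show a real plateau around 40 to 50 mN/m as fluid components leave the monolayer, so they need more compression to get beyond it. Work out the albumin dose on the cheap mixture first, and clean thoroughly afterwards because protein lingers. Each spread film takes only tens of micrograms, so the porcine material will go a long way.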